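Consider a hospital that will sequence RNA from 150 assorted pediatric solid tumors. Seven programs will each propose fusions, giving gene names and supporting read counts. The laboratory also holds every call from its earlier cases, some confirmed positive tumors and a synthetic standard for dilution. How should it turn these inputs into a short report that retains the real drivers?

Exempt known pathogenic pairs from filtering whenever at least two programs support them. The need for this follows from how calls arise.

Each program reports real junctions mixed with errors. Their errors overlap only partly, so voting removes many of them. Programs also miss real junctions, so unanimity sacrifices roughly a third of clinically relevant fusions. Match unordered gene pairs and require three votes for ordinary candidates.

Some false calls survive voting. Systematic errors repeat across samples, so remove pairs found in over 10% of earlier cases, checking that the commonest real driver falls below that. Transcription can run into the next gene, so remove same-strand neighbors under 200,000 bases apart. Stray reads can mimic junctions, so remove calls for which no program has at least four reads. On an undiluted synthetic standard, expect these filters together to cost about one true fusion in seven.

The frequency rule consults only history. A true pair that looks common there is deleted however many programs now agree, which is why it needs the exemption. The likely source of the inflated count is one noisy program, but the exemption works regardless. The evidence covers one pair in a synthetic control, leaving the rate in patients unknown.

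A listed pair with one vote still falls through, so review those separately. Independently confirm them and all other rescues.

Unlisted drivers remain unprotected, and very dilute fusions can be missed anyway. Hence, run the positives and diluted standard unfiltered, filtered, and filtered with the exemption. Assign each loss to a filter using its frequency, spacing and reads.

List any positive lost to frequency and inspect which programs supplied its earlier calls. If one dominates, try rebuilding the table from agreed calls, then retest all positives without the exemption, since this fix isn't established. If frequency loses nothing, retain the table, with only those pairs cleared. In both cases, run the 150 tumors with the exemption active.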